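When does a sample stop changing? Often later than we assume. Plant biologists apply chitin fragments to roots to test their sensitivity to fungal signals. The roots' enzymes chop up the fragments within minutes, so the cells seem less responsive than they are. An enzyme inhibitor, present throughout exposure, slows the loss.

Neuroanatomists soak thawed human brain in metal salts for weeks to reveal its neurons. Kept warm, the tissue digests itself and few appear, so the staining is better done on ice. In both cases the target decays during the procedure, and protection has to be in place while that procedure runs.

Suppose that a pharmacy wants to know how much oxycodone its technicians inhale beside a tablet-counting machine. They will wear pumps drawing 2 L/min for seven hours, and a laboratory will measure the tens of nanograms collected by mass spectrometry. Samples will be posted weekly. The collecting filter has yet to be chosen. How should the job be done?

Drug caught at nine o'clock must survive until four, much as the chitin must survive among the roots. No enzymes are implicated here, so an inhibitor is no answer, but the filter surface and passing air could cause their own reactions. The pharmacy would then underestimate exposure and perhaps forgo ventilation it needs.

Whether oxycodone suffers needs testing, but two other opioids give grounds for suspicion. Untreated filters, including supposedly inert PTFE, can lose 10–40% of nanogram heroin and fentanyl in just 60 L of air, probably through degradation. Glass fibre silanized with Sigmacote, which masks its reactive surface groups, keeps over 90% through 960 L and preserves them for two weeks at room temperature.

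Start with that filter. Spike six with oxycodone, draw the planned 840 L through three, and look for at least 90% of the amount on the other three. Hold additional spiked filters for the longest postal delay before trusting weekly shipments.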